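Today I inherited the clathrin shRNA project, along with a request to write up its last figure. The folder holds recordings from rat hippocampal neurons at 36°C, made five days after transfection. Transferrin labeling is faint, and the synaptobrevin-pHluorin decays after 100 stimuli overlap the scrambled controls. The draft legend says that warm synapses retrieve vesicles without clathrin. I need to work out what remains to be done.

I cannot tell how much clathrin survived. Faint transferrin labeling fits a quarter remaining, which would leave retrieval almost intact. At roughly an eighth I would expect retrieval to collapse, warmth notwithstanding.

So I will stain daily, divide background-subtracted signal in transfected somata by that in untransfected neighbors, and continue until a tenth or less remains. Then I will plot same-day uptake and retrieval slopes against that ratio. Other groups get differing answers, so I must check this here. If retrieval holds, my legend will state only the depletion it withstood.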